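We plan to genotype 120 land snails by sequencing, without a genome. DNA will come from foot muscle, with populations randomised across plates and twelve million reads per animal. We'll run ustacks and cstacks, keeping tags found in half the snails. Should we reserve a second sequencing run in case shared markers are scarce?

Plate effects are the usual concern, but randomisation keeps those from masquerading as population differences. I would look instead at using the output of a matching step to judge whether you have enough data. Whatever such a step fails to match looks as though it was never collected.

In some plants, cstacks silently loses most shared tags, especially deep ones, possibly because accumulated errors make them look repetitive. If snails behave similarly, a second run could leave you with fewer markers. That is only a suspicion, so subsample the first run before booking. Shared tags should rise and then plateau as reads increase.

Compare a different merge, too. Pool every snail's consensus sequences, labelled by sample, and run ustacks on them with `-m 1 -M 2 -N 4`. Keep clusters found in half the animals, which should include nearly all the shared cstacks tags. Before aligning reads, collapse tags at least 98% identical, since alleles left as separate references hide SNPs. Book more sequencing only if this merge's yield is still climbing at full depth.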